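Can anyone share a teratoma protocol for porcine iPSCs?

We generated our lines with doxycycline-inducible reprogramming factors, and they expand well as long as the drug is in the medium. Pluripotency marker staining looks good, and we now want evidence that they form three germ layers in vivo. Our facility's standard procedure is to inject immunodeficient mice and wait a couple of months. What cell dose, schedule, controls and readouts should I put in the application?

Grow the tumors to size on doxycycline, then allow only about a week without it. Cells that need the transgenes in culture can go on needing them in an established graft. Your facility's procedure may produce no tumor, while a brief induction followed by a month off risks losing the tissue you hoped to examine. The diameter can halve in the first week, leaving about an eighth of the volume.

1. Maintain the cultures in doxycycline, usually 2 µg/mL, right up to collection.
2. Inject 1.5 million cells subcutaneously into NOD-SCID mice. This can work without matrix. Request at least six animals per group, as perhaps only half will develop tumors.
3. Supply 2 mg/mL doxycycline in the drinking water from the day of injection. Nothing may be palpable for two to four weeks.
4. Keep dosing until a tumor nears 10 mm, within your humane limits. Allow roughly seven weeks, but make size the trigger. This step matters most, because it provides enough tissue to survive the shrinkage.
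5. Move that animal to plain water and measure every day. Collect after seven days, or earlier if the diameter halves or reaches 5 mm. Do not hold out for regrowth.
6. Alongside histology, stain for βIII-tubulin (ectoderm), smooth muscle actin (mesoderm) and SOX17 (endoderm). Each must coincide with a donor reporter or pig-specific marker, since grafts contain mouse tissue too.
7. Follow a group that never receives doxycycline for the same total time.

Treat the timings as provisional, because they derive from a single karyotypically abnormal line grown in LIF. Some lines form no tumors even with induction, and it is unsettled whether differentiation requires withdrawal at all. For more mature tissue, pilot longer withdrawal in extra animals and set the endpoint from their regression curves.

Report a positive as three-lineage differentiation after transgene-supported growth. It does not prove complete reprogramming or chimera competence. Any line that self-renews without the transgenes should go through your standard procedure.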